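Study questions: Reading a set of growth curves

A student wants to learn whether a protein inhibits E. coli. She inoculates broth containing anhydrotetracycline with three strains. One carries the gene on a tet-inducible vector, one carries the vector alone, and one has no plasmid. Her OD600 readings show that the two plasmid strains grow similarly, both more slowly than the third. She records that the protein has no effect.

An empty tet vector can impair growth when anhydrotetracycline is present from the beginning, even though cells lacking the plasmid tolerate the same dose.

**1. Why is her conclusion premature?**

Her baseline may already be inhibited, leaving little contrast for the protein to produce. Comparing the construct only with its uninduced counterpart would risk the opposite error, blaming the protein for the vector's contribution.

**2. Which change would help most, and how should she score the result?**

She should postpone induction until OD600 0.5, then split at least three independent cultures per strain between 0.2 µg/mL inducer and solvent. Two hours later, she should count doublings as log2(final OD / OD at the split). The protein is inhibitory if induction removes more doublings from the construct than from the vector alone.

**3. How will she know that the change worked?**

The vector-only curves should be superimposed with and without inducer. She must check, because the mechanism is unknown and 0.5 may not suit every strain or medium. A remaining gap calls for a smaller or later dose, with confirmation that the protein is still produced.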